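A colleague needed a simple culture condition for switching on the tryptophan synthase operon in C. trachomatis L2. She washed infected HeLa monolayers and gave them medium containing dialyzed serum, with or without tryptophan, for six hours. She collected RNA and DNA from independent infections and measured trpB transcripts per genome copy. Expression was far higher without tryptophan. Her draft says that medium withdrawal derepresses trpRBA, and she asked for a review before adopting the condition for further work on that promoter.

Her design supports her sentence. Medium withdrawal becomes a weak test when someone uses it to conclude that starvation does not reduce RNA downstream of tryptophan codons. That effect, called polarity, appears to need a more severe shortage than derepression does, so a negative result requires indolmycin or interferon-gamma and a positive control for polarity. Her question concerns derepression itself, for which withdrawal is adequate, and she has measured the response directly.

She can finish with the usual expression analysis.

1. She should verify that the paired cultures were washed alike, received the same lot of dialyzed serum and were harvested at the same time after infection. Chlamydial expression changes during development, so matched timing matters.

2. She should check that the primers are 95–105% efficient and that reactions without reverse transcriptase show negligible signal. This is especially important in the fed samples, where trpB RNA is scarce and contaminating DNA would shrink the apparent induction.

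3. She should read transcript and genome quantities from their standard curves, correct for dilution and the fraction of each sample assayed, and divide transcripts by genomes. This accounts for differences in bacterial load.

4. For each infection, she should divide the value without tryptophan by the value with it. She can then summarize the log fold changes across infections and give a confidence interval, counting each infection once however many wells she ran.

5. She should record the medium, the washes and the start and length of withdrawal so that the condition can be reproduced. Induction on the order of 100-fold within six hours is plausible, although her own replicates should set the expectation for later runs.

If those routine checks pass, she can keep the conclusion as written and adopt the six-hour withdrawal. A harsher treatment is unnecessary for this claim.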